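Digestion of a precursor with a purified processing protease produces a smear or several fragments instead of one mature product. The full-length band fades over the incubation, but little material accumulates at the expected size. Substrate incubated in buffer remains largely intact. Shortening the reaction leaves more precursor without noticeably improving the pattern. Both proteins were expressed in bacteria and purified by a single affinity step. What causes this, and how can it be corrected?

The likeliest cause is an E. coli protease carried along with the processing enzyme, which is common after a single affinity step. The stable buffer control suggests the activity comes with the enzyme, and the unchanged pattern at shorter times argues against simple overdigestion. The other main possibility is a misfolded precursor, which exposes sites that would normally be buried.

The cleanest test is to purify a catalytically inactive mutant identically and incubate it with the substrate. If the smear persists, a contaminant is responsible. An empty vector mock purification is quicker, although it misses contaminants that bind your protein. For a clue the same day, add inhibitors that spare your enzyme's class, choosing from 1 mM PMSF for serine proteases, 5 mM EDTA for metalloproteases and 10 µM E-64 for cysteine proteases. Avoid EDTA if your enzyme needs calcium, and run an enzyme-only lane to identify its own fragments.

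For contamination, wash the affinity column with at least 20 volumes containing 0.5 M NaCl, plus 20 to 40 mM imidazole for nickel, then add ion exchange or gel filtration. Assay individual fractions and pool those that give the correct product, since the protein peak may overlap the contaminant. Keep any helpful inhibitor in the reaction.

If the mutant prep leaves the substrate intact, look at precursor folding. Express it at 16 to 18°C, remove aggregates by gel filtration, or try precursor translated in vitro. Native mature protein is a useful control, because its survival suggests that your recombinant precursor is abnormally exposed.

If well folded substrate is degraded too, the enzyme may be losing specificity under your conditions. Try enzyme to substrate molar ratios from 1:10 to 1:1,000 at 25°C, with 150 mM salt, the pH of its native compartment and any required cofactor. Should that fail, use enzyme from insect cells or the native tissue. Once a single band accumulates, confirm the junction by N-terminal sequencing or intact mass.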